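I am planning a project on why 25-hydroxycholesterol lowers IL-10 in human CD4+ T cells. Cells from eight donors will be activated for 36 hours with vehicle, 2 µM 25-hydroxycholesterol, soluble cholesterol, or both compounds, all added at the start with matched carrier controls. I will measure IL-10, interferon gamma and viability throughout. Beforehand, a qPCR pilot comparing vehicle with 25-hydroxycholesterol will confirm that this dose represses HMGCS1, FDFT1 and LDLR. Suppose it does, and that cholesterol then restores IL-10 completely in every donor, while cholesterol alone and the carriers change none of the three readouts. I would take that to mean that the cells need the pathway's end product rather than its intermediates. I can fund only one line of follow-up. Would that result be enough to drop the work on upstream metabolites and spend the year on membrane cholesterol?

Your inference depends on cholesterol restoring IL-10 while the pathway remains suppressed. Cells cannot turn cholesterol back into mevalonate or the isoprenoids, so a rescue under those conditions would argue strongly against a shortage of intermediates.

Several alternatives are already covered. Cholesterol alone changes nothing, which makes independent stimulation of IL-10 unlikely. Viability would reveal whether you were merely preventing cell death, and interferon gamma would help expose a general failure of activation. Complete rescue in eight donors leaves little room for chance.

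But is the oxysterol still acting when both compounds are present? Soluble cholesterol is usually supplied in methyl-β-cyclodextrin, which also binds other sterols. Added together, the cholesterol preparation could hold 25-hydroxycholesterol in the medium or otherwise reduce its uptake. Your carrier controls would look normal, because a carrier on its own has no oxysterol to capture. Your pilot would also pass, because it never tests the mixture.

If that happened, the cells would escape the treatment, intermediates could recover, and IL-10 would return in every donor. You would see exactly the result you describe even if IL-10 depended entirely on an upstream metabolite, and you would then abandon the correct line of work. I cannot tell how likely this is at your concentrations, but it is ordinary sterol chemistry and nothing in the design excludes it.

So that result alone would not be enough. Extend the qPCR to all four conditions, and measure 25-hydroxycholesterol in washed cells by mass spectrometry, with and without added cholesterol. You need the second measurement because cholesterol can itself repress those three genes, so low transcripts would not prove that the oxysterol got in. If its cellular level falls or the transcripts rebound, the rescue cannot exclude the intermediates. If exposure and repression both persist while IL-10 recovers, I would put the year into cholesterol, with its role in the membrane as the hypothesis to test.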